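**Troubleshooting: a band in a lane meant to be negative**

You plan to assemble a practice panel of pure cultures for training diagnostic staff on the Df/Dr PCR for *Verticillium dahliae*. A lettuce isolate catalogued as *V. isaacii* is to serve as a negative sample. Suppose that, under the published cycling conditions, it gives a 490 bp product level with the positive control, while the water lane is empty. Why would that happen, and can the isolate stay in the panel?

**What happens.** This band does not prove that a culture is *V. dahliae*. DNA from pure *Gibellulopsis nigrescens* cultures can give it too, and plausible morphology does not prevent the mistake. That is known from one laboratory and may not hold with other reagents or higher stringency. Evidence for the same behaviour in *V. isaacii* is much thinner, so treat it as a possibility to check.

**Why it happens.** The reason has not been established. The primers may copy the other fungus's DNA, or an extract may hold traces of *V. dahliae* DNA or amplicon. An empty water lane excludes neither.

**What to do.**

1. Check the culture's identity first, since the catalogue could also be wrong. Amplify ITS in 20 µL with 0.5 µM each of ITS1 and ITS4, 2 mM MgCl₂ and 5 µL of a 1:49 template dilution. Sanger-sequence the product.
2. Align the read with trusted references, including all three species, trim to a common length and root a tree on *G. nigrescens* NR_149327. Go by placement, because the top BLAST hit can carry the wrong name.
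3. Run Df/Dr on fresh extracts of this culture and two or three authenticated *G. nigrescens* isolates, using your highest routine template amount and a tenth of it. Include *V. dahliae*, extraction blanks and no-template controls.
4. Sequence unexpected products. If another species yields *V. dahliae* sequence, suspect contamination, then decontaminate, repurify and re-extract. Sequence belonging to the other fungus shows cross-priming, so try higher stringency and retest.
5. Keep a *G. nigrescens* control in later runs. As long as any isolate of that species amplifies, confirm all positive unknowns by ITS. If only *V. dahliae* amplifies, retain the screen and sequence atypical isolates and those whose names will be published, deposited or acted on.

Leave the lettuce isolate out of the panel until its identity is confirmed and a fresh extract tests negative.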